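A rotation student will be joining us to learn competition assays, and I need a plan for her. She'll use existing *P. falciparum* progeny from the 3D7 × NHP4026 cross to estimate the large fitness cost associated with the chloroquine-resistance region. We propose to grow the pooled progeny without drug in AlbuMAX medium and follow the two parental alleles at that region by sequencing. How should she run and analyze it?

Your proposed setup suits this question. The choice of supplement becomes a concern with something like an invasion-ligand knockout, which can seem nearly harmless in AlbuMAX and yet lose rapidly in human serum. Such a line needs both media before anyone calls its cost small. Your student is measuring the chloroquine-resistance region in 3D7 × NHP4026 progeny, whose large cost is similar in the two, so AlbuMAX is adequate.

Have her divide the synchronized pool between duplicate cultures with 0.5% AlbuMAX II, at 5% hematocrit and 1% parasitemia. She should change the medium every day and dilute to 1% on alternate cycles, keeping one supplement lot and one source of O+ erythrocytes.

She should collect a starting DNA sample and another every four days through day 16. At each point, p is the fraction of reads at the region that carry the NHP4026 allele. Have her regress ln[p/(1−p)] on elapsed 48-hour cycles for each culture, reverse the sign of the mean slope, and report that as the region's cost per cycle.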